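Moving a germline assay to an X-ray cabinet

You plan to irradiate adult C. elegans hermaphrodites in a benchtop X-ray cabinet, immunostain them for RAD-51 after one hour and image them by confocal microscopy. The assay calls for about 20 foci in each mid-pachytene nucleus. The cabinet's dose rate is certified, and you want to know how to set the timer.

Count foci across a short dose series in this cabinet before choosing a time. Expose age-matched worms to 0, 10 and 30 Gy, fix an hour later and stain them in parallel. Score mid-pachytene nuclei in about six gonads per dose, using your intended confocal settings. Plot the means and find the dose corresponding to 20 foci.

A certified dose rate does not tell you the focus yield, and neither does the usual figure of 2.3 breaks per nucleus per Gy, which would suggest about 9 Gy. With cesium-137 and deconvolved images, N2 nuclei gain about 0.7 foci per Gy over 10 to 30 Gy, and reaching 20 in total takes about 21 Gy. Use that only as a first guide, because laboratories get differing yields and your source and microscope may change the number too.

If counts are low, resist turning the timer far up. With gamma rays, the normal bias of foci toward chromosome arms is largely kept at 30 Gy but lost at 60 Gy, so start with a 30 Gy limit when location matters.

Set the timer to the dose from your plot divided by the certified rate.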